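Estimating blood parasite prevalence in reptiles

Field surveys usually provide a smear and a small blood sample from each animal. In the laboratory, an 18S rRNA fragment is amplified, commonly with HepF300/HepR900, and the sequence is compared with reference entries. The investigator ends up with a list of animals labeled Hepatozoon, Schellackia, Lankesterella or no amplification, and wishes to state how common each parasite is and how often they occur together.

The essential scoring rule is that a Schellackia or Lankesterella read leaves Hepatozoon undetermined. These eimeriorinids outcompete Hepatozoon in the reaction, although the primers were made for the latter. Even a flawless sequence can come from a doubly infected host.

Submit every such sample to a hemogregarine-specific assay, such as HEMO PCR, or to qPCR with melt analysis. Calibrate melting temperatures against controls and sequence any additional product. Visible gamonts are also sufficient evidence of hemogregarines, but only an independent molecular negative justifies "not detected."

Next, tabulate all methods by parasite and accept each verified positive. Give detected prevalence as a range, dividing first the positives, and then the positives plus unresolved animals, by the total sampled.

Where resources allow, screen the whole collection by qPCR. Conventional PCR may overlook roughly a quarter of infections, probably mostly light ones, which can outweigh losses from competition. A result showing only Hepatozoon does not exclude eimeriorinids either.

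Support for the primer preference is still slight. Projects centered on co-infection should verify it with mixtures of known composition.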